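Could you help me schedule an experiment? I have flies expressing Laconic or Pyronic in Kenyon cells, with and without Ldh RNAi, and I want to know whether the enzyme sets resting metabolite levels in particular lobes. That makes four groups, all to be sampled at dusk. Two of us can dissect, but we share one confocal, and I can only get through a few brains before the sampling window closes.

Most people would first spread live sessions over many evenings, believing that fixation wipes out the readout. That costs time and adds variation between days. Both sensors can retain relative resting differences after a short, cold fix.

Dissect all four groups in PBS at dusk, with equally short delays. Transfer them to ice-cold 4% paraformaldehyde for exactly the same time, somewhere from 30 to 45 minutes. Rinse and mount in one medium. Include fresh Laconic brains bathed in 40 mM lactate or PBS.

Overnight storage in darkness at 4°C is reasonable, but slide lifetime is not established. Store those controls alongside, and trust a null result only if lactate still lowers their ratio.

Excite near 458 nm, unmix background, and obtain one YFP/CFP value per lobe type per brain. With knockdown, expect γ lobes to show a higher Laconic ratio and a lower Pyronic ratio, meaning less lactate and more pyruvate. The α lobes should stay unchanged. This pattern would suggest that γ neurons use Ldh to maintain their resting lactate.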